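Cells on fluorescent gelatin eat dark holes in it, both beneath themselves and farther away, the latter probably by releasing enzymes in vesicles. Distant holes can respond to a treatment far more than local ones do, so a single count understates their change.

Bacteria monitored by their heat output pose a related problem. An additive can shift their maximal growth rate and their apparent affinity for nutrients in compensating directions, leaving the observed rate almost untouched. In both cases, one number conceals a change in one of its ingredients.

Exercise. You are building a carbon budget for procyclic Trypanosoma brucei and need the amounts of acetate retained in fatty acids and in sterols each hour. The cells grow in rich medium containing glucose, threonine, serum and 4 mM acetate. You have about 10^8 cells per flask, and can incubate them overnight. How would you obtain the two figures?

Solution. Each lipid class combines material of different origins, and a large unchanging share can mask a small active one. Fresh synthesis resembles the distant holes, while old and imported lipid resembles the steadier local count. Unlike the bacterial case, nothing need cancel.

The obvious choice, 13C with GC-MS, would show enriched endogenous sterols and background-level fatty acids, inviting a zero in your budget. Nor can you assign acetate in proportion to pool size. Fatty acids are five to ten times more abundant, yet receive about the same amount, and that abundance probably explains their flat signal.

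Choose 14C, against which unlabelled lipid is essentially silent.

Incubate each flask's cells for 16 hours in 5 ml with 10 µCi of [1-14C]acetate. Transesterify the lipid extract in methanol and sulfuric acid (40:1) at 80°C for an hour, and separate the two classes by thin-layer chromatography. Divide each band's dpm by the medium's dpm per nmol of total acetate, then by hours and cell number.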